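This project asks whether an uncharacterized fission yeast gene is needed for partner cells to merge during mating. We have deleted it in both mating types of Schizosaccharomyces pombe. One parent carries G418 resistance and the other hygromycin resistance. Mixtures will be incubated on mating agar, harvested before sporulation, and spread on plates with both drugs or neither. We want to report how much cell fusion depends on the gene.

A double-resistant colony count is the number of fusions multiplied by the fraction of products that grow. Failed nuclear fusion can therefore pass for failed cell fusion, even in fungi that can maintain two nuclei per cell. In Cryptococcus deneoformans, whose nuclei often join early, one parent lacking KAR5 lowers counts three- to fourfold while cells merge normally. That figure may not transfer to fission yeast, so we will measure fusion separately.

1. We will run crosses with zero, one and two mutant parents together.
2. We will divide double-resistant counts by drug-free counts, correcting for dilution. The mutant frequency over the wild-type frequency is R.
3. We will label one parent's cytoplasm and score about 100 mating pairs per cross for fluorescence in both cells. The mutant fraction over the wild-type fraction is F.

Only low F will be reported as defective cell fusion. Low R with normal F will suggest later loss, with R/F approximating relative outgrowth if pairing is equally frequent. We will check that inference by following individual zygotes.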